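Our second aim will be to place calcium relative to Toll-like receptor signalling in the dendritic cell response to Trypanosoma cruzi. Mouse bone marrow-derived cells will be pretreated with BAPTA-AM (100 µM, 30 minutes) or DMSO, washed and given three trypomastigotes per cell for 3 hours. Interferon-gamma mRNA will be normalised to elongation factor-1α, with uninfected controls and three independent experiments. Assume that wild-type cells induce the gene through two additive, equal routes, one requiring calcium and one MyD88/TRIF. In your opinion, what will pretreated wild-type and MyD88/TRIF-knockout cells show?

A specialist will notice that host calcium also helps trypomastigotes enter cells, by recruiting lysosomes to the site of invasion. BAPTA could therefore reduce the stimulus as well as the signalling that follows it.

To change the predicted pattern, reduced entry would have to deprive the MyD88/TRIF route of its ligands. Dendritic cells, however, also take up parasites by phagocytosis, and their surface Toll-like receptors detect parasite molecules without invasion. The wash removes free chelator before the parasites arrive, while the cleaved form stays trapped in the host cells. Some loss of endosomal sensing is possible, but the stated model makes the MyD88/TRIF route a separate contribution, and any calcium-dependent entry step needed for the other route is simply part of that route's calcium requirement.

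On that model, I expect pretreated wild-type cells to retain about half their induction, and pretreated knockout cells to show essentially none. Setting the increase above uninfected cells in DMSO-treated wild type at 100%, BAPTA-treated wild type should give roughly 50%, DMSO-treated knockout roughly 50%, and BAPTA-treated knockout close to zero. These comparisons should be made on a linear scale, since a halving is only about one PCR cycle.

This pattern would place calcium in parallel with Toll-like receptor signalling, whether it acts at entry or afterwards. Calcium acting solely downstream of MyD88/TRIF would instead leave the knockout's remaining response untouched by BAPTA.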